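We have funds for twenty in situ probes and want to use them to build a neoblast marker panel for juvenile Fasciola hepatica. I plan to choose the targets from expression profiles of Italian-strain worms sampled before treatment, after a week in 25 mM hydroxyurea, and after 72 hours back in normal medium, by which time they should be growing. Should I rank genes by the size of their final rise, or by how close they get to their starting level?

Flukes at that last time point are growing but still have few EdU-positive nuclei, so either ranking could steer your probes away from true neoblast genes. Rebound is a fair requirement only when EdU labelling and the presumed markers *nanos* and *ago-2* both return under your regimen.

Without that evidence, shortlist genes expressed more strongly with 50% chicken serum than without it, checking that the markers and labelling are higher too. Because serum affects growth generally, admit a gene to the panel only if its in situ signal co-localises with a 24-hour EdU pulse.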